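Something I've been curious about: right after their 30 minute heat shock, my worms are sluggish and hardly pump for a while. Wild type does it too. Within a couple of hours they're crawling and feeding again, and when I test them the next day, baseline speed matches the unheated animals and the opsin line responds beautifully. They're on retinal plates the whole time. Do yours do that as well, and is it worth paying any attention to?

That's a normal response to heat shock, and nothing you describe needs fixing. I don't keep worms myself, but a spell of sluggishness and reduced pumping after heat is well documented in C. elegans. Heat suppresses activity directly, and the cellular stress also triggers a sleep-like state, called stress-induced sleep, in which EGF signaling acts on the ALA and RIS neurons to quiet feeding and movement. It appears to help the animals recover, and an hour or two is an ordinary duration.

Your own observations cover the things worth checking. Wild type does it too, so it isn't caused by the opsin. Baseline speed matches the unheated animals the next day, so there is no sign of a lasting effect on locomotion. The strong light response also shows that the pause in feeding isn't leaving them short of retinal.

It would matter mainly if you moved the assay to within a few hours of the shock, when leftover quiescence could be mistaken for optical silencing or mask a response. In that case, wait until heated wild type are moving and pumping like unheated ones. If you ever study sleep, stress resistance or lifespan, bear in mind that a brief shock can affect those readouts in its own right, so the comparison should always be with equally heated controls.

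For your present experiment, carry on with the same shock and next-day testing, and keep the heated wild type alongside. The lull is even a handy informal sign that the plates got hot. If a batch comes out lively and pumping, check the temperature and look at expression before setting up the assay. If one is still limp the next morning, check whether the bath ran hot.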